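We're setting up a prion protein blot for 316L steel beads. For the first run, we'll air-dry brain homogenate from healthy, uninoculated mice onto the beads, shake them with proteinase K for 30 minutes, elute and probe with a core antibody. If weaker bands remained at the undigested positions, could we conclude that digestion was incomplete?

Dismissing a result because it lacks the classic look can be dangerous, since unusual true positives get dismissed with it. Mammary culture wells written off as empty, for example, may hold progenitors whose clones are too small to see.

Your hypothetical blot resembles such a case. Disease-associated prion protein digested on steel can persist as weaker bands without the normal 6–8 kDa drop, and calling those a failed digest misses real contamination. That mistake, though, requires disease-associated protein in the sample. Your beads carry only healthy brain, so there is no true positive to overlook.

Yes, the ordinary reading holds: those bands would be normal prion protein that escaped digestion. Check the enzyme, keep the beads suspended, and titrate proteinase K upward until the signal clears.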